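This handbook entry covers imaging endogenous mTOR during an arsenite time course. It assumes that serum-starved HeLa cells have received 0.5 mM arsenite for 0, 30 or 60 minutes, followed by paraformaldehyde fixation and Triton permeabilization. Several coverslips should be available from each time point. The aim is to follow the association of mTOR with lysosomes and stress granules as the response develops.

1. Take out both Cell Signaling 7C10 and Santa Cruz sc-1549-R. The first reveals lysosomal mTOR and the second reveals granule mTOR, so either alone can give an incomplete map.
2. At every time point, stain one coverslip with 7C10 plus LAMP1 and a second with sc-1549-R plus TIAR. The shared rabbit host prevents ordinary co-staining.
3. Run an extra pair for Raptor. It leaves lysosomes under arsenite, so persistent 7C10 staining is insufficient evidence of intact mTORC1.
4. Plot the ratio of masked intensity to local cytoplasmic intensity separately for each antibody. Brightness is not comparable between reagents.
5. Inspect the 60-minute samples. Most cells should have mTOR-positive lysosomes bunched by the nucleus, which could be mistaken for granules without markers.
6. Include mTOR knockdown for both stains, because their selectivity is supported only qualitatively and off-target binding remains possible. This control cannot reveal an undetected pool, so it never replaces step 1.
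7. If granules show Raptor without mTOR, try antibodies to other mTOR epitopes, since detection may have failed.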